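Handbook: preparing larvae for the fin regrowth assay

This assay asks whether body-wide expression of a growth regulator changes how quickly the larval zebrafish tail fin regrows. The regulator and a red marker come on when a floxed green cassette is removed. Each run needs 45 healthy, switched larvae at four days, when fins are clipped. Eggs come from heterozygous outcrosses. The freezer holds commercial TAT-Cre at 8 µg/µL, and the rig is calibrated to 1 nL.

A fin containing unswitched cells can hide an effect on regrowth, so this assay depends above all on giving enough Cre.

1. Set the dose at 1 ng per egg. Do not copy the 50–100 pg familiar from RNA work, which leaves larvae visibly unswitched. The likely reason is that RNA keeps producing enzyme, while a protein injection is a single supply. Do not economise with 0.5 ng either, because most larvae will be mosaic. When in doubt, go towards 2 ng.

2. Mix 1 µL of stock with 7 µL of ultrapure water on ice that morning. The needle concentration in µg/µL is the dose in ng divided by the volume in nL, so you need 1 µg/µL. Recalculate for each new lot.

3. Allow 180 fertilised eggs for Cre injection. About two carriers in three end up healthy and fully converted, so 90 carriers comfortably cover 45 larvae. Only half of these eggs are carriers.

4. Inject into the cell before the first cleavage. The cell-penetrating tag does not make delivery into the chorion effective.

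5. Keep additional uninjected and mock-injected siblings. They show background losses and the harm done by the needle.

6. Sort at four days in both colour channels. Clip only healthy larvae with even red and no green, together with the controls. Red alone is insufficient, since mosaics are red too.

7. Adjust the next run if necessary. Double the dose when larvae are healthy but mostly patchy, and lower it when deaths and deformities clearly exceed those in controls. Avoid 10 ng for routine work, since only about half the embryos stay healthy.

8. Before the first full assay, test 0.5, 1, 2 and 5 ng and adopt the dose giving the most usable larvae per carrier. The starting dose comes from a single lot and reporter, and the point between 1 and 10 ng where toxicity begins is unknown.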